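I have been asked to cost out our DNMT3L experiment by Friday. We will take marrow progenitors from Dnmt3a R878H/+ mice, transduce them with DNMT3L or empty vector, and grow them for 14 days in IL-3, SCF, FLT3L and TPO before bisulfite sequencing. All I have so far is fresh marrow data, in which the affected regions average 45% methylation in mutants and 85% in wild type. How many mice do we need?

My instinct is to power for 40 points, but that assumes the vector cells stay put. R878H is dominant negative, yet heterozygotes keep some DNMT3A activity, and cytokine culture probably keeps the enzyme abundant. My control should partly remethylate by itself.

So I need its day 14 value, C = M + f(W − M), where M and W are the fresh mutant and wild-type means and f is the share of the gap that culture closes. A full-length empty-vector pilot would give me f, but not by Friday. I will assume 0.25 to 0.5 and label that a guess, since the evidence for the drift is thin.

That puts C at 55–65%. Taking the upper end, even complete rescue gives me only 20 points. At constant variance, sample size scales as 1/(1 − f)², so I will budget roughly four times the mice that a 40-point effect would need.

When the data arrive, I will keep the regions defined in fresh marrow and credit DNMT3L with (treated − C)/(W − C), using the measured day 14 control.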